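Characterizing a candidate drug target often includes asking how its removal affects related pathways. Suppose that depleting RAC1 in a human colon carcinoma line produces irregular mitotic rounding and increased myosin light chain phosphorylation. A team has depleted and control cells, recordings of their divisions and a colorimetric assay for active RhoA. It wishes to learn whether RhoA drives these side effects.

When the phenotype involves division, measure RhoA in synchronized populations, especially G2, alongside freely cycling cells. Loss of Rac1 can increase RhoA activity shortly before mitosis, and an ordinary lysate may conceal this even though phosphomyosin is visibly raised. If a fraction f of cells has k times the normal activity, the measured ratio is approximately 1 + f(k − 1). A doubling thus reads as 1.12-fold when 12% of cells are affected, but 1.8-fold when 80% are.

Begin by piloting the arrests in both lines. Select the briefest treatments that give similar enrichment by DNA content without cell death. Then plate cells in constant serum so that they reach matching, subconfluent densities at harvest.

Schedule three cultures per line to finish together. Give the asynchronous culture vehicle. For G1/S, apply 2 mM thymidine for 16–18 hours, release for 8–9 hours and block again. For G2, start with about 9 µM RO-3306 for 16–20 hours. Serum starvation is unsuitable because it depletes G2, and nocodazole arrests cells too late, in mitosis.

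Harvest timing is critical. Collect G2 cells under the block or immediately at washout, because depleted cells may move into mitosis while controls lag behind. Lyse quickly on ice, match protein concentrations and compare the lines within each condition in at least three independent experiments.

Confirm the fractions by blotting for cyclin E at G1/S and cyclin B1 in G2, where phospho-histone H3 should be low. Check cleaved caspase 3 for death, and measure total RhoA and the ratio of phosphorylated to total myosin light chain.

To establish cause, ask whether Y-27632, 5 µM blebbistatin or knockdown of the RhoA activator GEF-H1 restores rounding. Include unsynchronized dividing cells, since arrest can disturb signaling. Evidence for the G2 effect is limited to one kidney cell model, so let the comparison across fractions show whether a tumor line behaves likewise.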